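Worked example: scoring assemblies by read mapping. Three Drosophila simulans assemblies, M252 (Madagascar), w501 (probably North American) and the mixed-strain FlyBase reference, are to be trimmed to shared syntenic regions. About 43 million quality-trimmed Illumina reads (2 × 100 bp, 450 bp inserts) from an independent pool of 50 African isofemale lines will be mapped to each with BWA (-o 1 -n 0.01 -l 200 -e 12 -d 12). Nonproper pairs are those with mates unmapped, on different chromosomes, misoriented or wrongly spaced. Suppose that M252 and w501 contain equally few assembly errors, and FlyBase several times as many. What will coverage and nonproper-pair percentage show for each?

A pair can fail because the assembly is wrong or because the sequenced fly differs from the assembled strain. Trimming to shared syntenic regions largely removes differences in completeness, but ancestry remains. If African reads were much closer to M252, divergence would not cancel, and w501 would look worse despite equal accuracy.

The size of that effect depends on the extra distance to w501. African D. simulans is highly diverse, so a pool of 50 lines differs from any single strain, including M252, at roughly one to two sites per 100 bases. Non-African populations largely carry a subset of that variation, and the additional divergence is probably a fraction of a mismatch per read. These settings allow roughly six or seven differences per read, disable seeding and tolerate a modest indel. Only reads already near the limit would be lost, which is too few to rival a severalfold excess of assembly errors.

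Real indels and transposon polymorphisms also produce nonproper pairs. They should give a similar background against all three assemblies, compressing the ratio between scores without changing their order. Misjoins, gaps and wrongly sized segments add to that background, although many affected reads still map individually.

M252 and w501 should therefore show nearly the same coverage and similarly low nonproper-pair percentages, with at most a slight edge to M252. FlyBase should show a clearly higher nonproper percentage, though not necessarily severalfold, and somewhat lower, less even coverage. Mean depth will be roughly 30 to 40-fold if 43 million counts individual reads, and will discriminate less sharply than pairing.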